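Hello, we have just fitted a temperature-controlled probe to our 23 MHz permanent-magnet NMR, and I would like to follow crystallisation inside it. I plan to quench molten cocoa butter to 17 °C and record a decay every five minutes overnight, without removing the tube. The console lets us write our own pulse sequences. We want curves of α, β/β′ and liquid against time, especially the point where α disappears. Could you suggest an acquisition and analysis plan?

The main risk is an α curve that never falls away. With one function per phase, growing β/β′ signal can leak into the α Gaussian and hide the transition.

1. Program each time point as roughly 100 µs of FID continuing into CPMG echoes that cover the liquid decay.
2. Build one fixed basis. Restrict α to exp[−½(t/T)²] at 20 evenly spaced values across 11–13 µs. Represent β/β′ by exp[−½(Bt)²]·sin(At)/(At) at 40 evenly spaced values across 0.145–0.190 rad/µs, together with exponentials across 17–45 µs. Include semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) exponentials. Each exponential range takes 100 logarithmic points.
3. Calibrate B once, on this probe, by minimising a well-tempered sample's residuals. Anticipate 0.060–0.067 µs⁻¹.
4. Solve every decay for non-negative least-squares amplitudes, and plot all four class totals as fractions of the whole.

Read the curves semi-quantitatively, with β and β′ pooled. Early α can partly register as β/β′, and a late few percent of α may be spurious. Validation is sparse, so replicate the run and bracket the transition with diffraction.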